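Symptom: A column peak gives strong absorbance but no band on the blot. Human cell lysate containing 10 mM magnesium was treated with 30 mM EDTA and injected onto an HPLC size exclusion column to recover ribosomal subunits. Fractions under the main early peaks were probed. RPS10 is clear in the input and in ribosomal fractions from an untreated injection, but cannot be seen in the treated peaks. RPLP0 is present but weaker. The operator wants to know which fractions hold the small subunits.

Likely cause: The small subunits are probably still in the early peaks, but without RPS10. Chelating magnesium relaxes rRNA folding, and this dose of EDTA appears to release essentially all of that protein, which then elutes late. Part of the RPLP0 also leaves the large subunit. Repeating the blot on the same fractions will not locate the particles, so find them by their RNA.

Remedy:

1. Inject matched treated and untreated samples. Keep every fraction through the end of the run, including the late ones where small proteins emerge.
2. Divide each fraction for RNA and protein extraction. Use absorbance together with 18S and 28S rRNA to place the subunits in each run. The 18S peak identifies the fractions you want. Do not reuse native collection windows, because the loosened subunits elute slightly earlier than native subunits.
3. Blot the entire elution beside input. Expect late RPS10 without 18S rRNA, and RPLP0 both with and without 28S rRNA.
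4. Adopt another small-subunit marker only after showing that it follows 18S rRNA in your buffer. For the large subunit, RPL5 is a poor replacement because it detaches with the 5S RNP.
5. Estimate release. Divide each band's signal by the proportion of its fraction loaded, add the corrected values for late fractions lacking the relevant rRNA, and divide by the corrected total across all fractions.
6. Confirm that polysomes and 80S ribosomes have collapsed and that rRNA is intact. Full-length RPS10 in late fractions then points to release rather than degradation.

Limits: The RPS10 behavior is known from qualitative blots in a single human line at a single dose, so recheck it under your conditions. Late elution does not tell you whether the protein is alone or in a small complex. Nor does it rule out subunit binding for a protein you are studying, since real ribosomal proteins end up there too.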